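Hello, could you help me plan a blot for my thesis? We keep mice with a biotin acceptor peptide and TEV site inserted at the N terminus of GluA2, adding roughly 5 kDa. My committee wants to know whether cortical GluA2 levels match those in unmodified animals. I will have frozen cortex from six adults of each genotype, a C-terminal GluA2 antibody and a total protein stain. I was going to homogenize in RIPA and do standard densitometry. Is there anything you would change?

Yes: take the tag off with TEV before you compare genotypes. Left attached, this insert makes brain GluA2 appear as a weak, smeary pair of bands. After digestion there is one band, as strong as wild type. Standard densitometry would have you defending an expression defect that isn't there. How the tag suppresses the signal remains an open question, but you don't need the answer to get the right measurement.

Here is what I would do.

1. Keep your antibody, since the C terminus stays with the receptor after cutting.
2. Replace RIPA with a buffer free of SDS. Leave out iodoacetamide and don't heat the homogenates, or the digest will fail.
3. Pilot the reaction on spare material. A generic first try is 1 µg of TEV per 50 µg of protein, at pH 8 with 1 mM DTT, for 1 hour at 30°C.
4. Accept the conditions only when the knock-in collapses to one band close to wild-type size, anti-tag reactivity disappears and the wild-type band stays as it was.
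5. Make an enzyme tube and a vehicle tube from each of your twelve cortices. Denature after incubation, and put all four conditions on every gel at loads that give a linear response.
6. Draw your boxes around the full GluA2 region, including any smear, and divide by the total protein stain.
7. Work out knock-in over wild type, with a confidence interval, for each treatment. The digested pair gives your abundance estimate.

If the two ratios differ by more than your replicates scatter, make digestion routine. You could drop it only if both sit near one with narrow intervals. Should the digested ratio remain low, the shortage may be real, and I would test it by staining sections with 15F1, which shows no deficit in this line even without cleavage.

Keep some undigested homogenate for any questions about biotinylation. For the committee, show all four conditions and base your answer on the TEV lanes.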